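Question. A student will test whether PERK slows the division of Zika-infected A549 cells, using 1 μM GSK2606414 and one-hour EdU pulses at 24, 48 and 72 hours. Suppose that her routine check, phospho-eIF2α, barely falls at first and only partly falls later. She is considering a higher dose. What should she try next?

Model answer. Her argument depends on a drug acting solely through its nominal target. Whatever else it alters enters the same measurement, and more drug can make that worse. High doses of ivermectin, used to silence engineered neurons, disturb sleep even in mice without the working channel that it is meant to open.

Here the extra influence is on IRE1α. If that sensor also slows division, restored EdU labelling could flatter PERK. The remaining phospho-eIF2α probably comes from other kinases, so it doesn't justify escalation.

Even at 1 μM, the drug partly reduces IRE1α phosphorylation at 48 and 72 hours, although 24 hours is unaffected. The explanation is unknown, and titration reveals no selective window like ivermectin's. She should keep her dose and blot PERK, phospho-IRE1α and total IRE1α at every pulse time, judging inhibition by loss of PERK's slower band. Switching to ATF4 or spliced XBP1 won't help, as both recede before sensor phosphorylation does. Wherever both sensors respond, she should test the EdU result with PERK depletion or an unrelated inhibitor.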